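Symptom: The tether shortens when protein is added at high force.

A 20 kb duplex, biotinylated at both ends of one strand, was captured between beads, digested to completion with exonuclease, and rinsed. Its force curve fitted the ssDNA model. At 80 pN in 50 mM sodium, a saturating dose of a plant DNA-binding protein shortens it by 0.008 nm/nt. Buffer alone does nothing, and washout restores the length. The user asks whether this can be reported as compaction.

The exonuclease digestion settles this, because it left only one strand between the beads. Shortening at high force is ambiguous when a force-melted duplex keeps its peeled, slack complement. A protein that couples the two strands then divides the tension between them, which can shorten the tether by about 0.05 nm/nt at 80 pN without compacting either. This tether has no complement to recruit, and its bare force curve is that of ssDNA.

Report the change as protein-induced compaction, stating the force and buffer. Calculate it in the usual way, by subtracting the bound extension from the bare extension and dividing by the number of nucleotides. No load-sharing correction or additional substrate is needed.

To describe the conformation more fully, repeat at several lower forces, where tension opposes compaction less. Then equilibrate with protein at high force, release rapidly, and fit an extensible freely jointed chain to separate contour length from persistence length. Below about 10 pN, remember that protein can also lengthen the tether by opening secondary structure.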